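A calmodulin antagonist can leave more scaffold complex after stimulation

In fibroblasts overexpressing an ERK pathway scaffold, EGF removes nearly all co-immunoprecipitating calmodulin within about a minute. The calmodulin antagonist CGS9343B prevents this loss without changing resting binding. If you expect an antagonist to weaken binding, you will predict the wrong direction: after EGF, treated cells yield far more complex than vehicle controls. Resting samples alone miss the effect, and stimulated samples alone make it look like increased binding. Run vehicle and drug, each with and without stimulus.

The difference survives hours of immunoprecipitation, so do not assume that rebinding in the lysate erases it.

More complex accompanies less signaling here. At five minutes, the drug prevents scaffold recruitment and ERK activation at the membrane and roughly halves whole-cell phosphorylated ERK, without clearly reducing cytoplasmic activation. The complex likely persists because antagonizing calmodulin blocks its release. Retained calmodulin may hold the scaffold in the cytosol. A partial upstream block or an off-target effect could also produce this pattern.

1. Lyse and wash in buffer containing 1 mM calcium. Chelation with 1 mM EGTA abolishes binding and would hide any drug effect.
2. Serum-starve cells for 16 hours, then give 100 ng/ml EGF for 0, 1, 5 and 10 minutes to establish what the stimulus alone does. Immunoprecipitate the scaffold alongside an IgG control.
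3. Pretreat with vehicle or 40 μM CGS9343B throughout the 16-hour starvation, and collect each with and without 10 minutes of EGF. Run all four conditions together in at least three independent experiments.
4. Confirm that pretreatment leaves viability, protein abundance and resting MEK and ERK binding unchanged.
5. Calculate R, the calmodulin signal divided by the precipitated scaffold signal, and scale resting vehicle to 1. R(stimulated) − R(resting) is about −1 for complete loss and about 0 when loss is fully prevented.

If you intend to attribute the effect to calmodulin, first blot the inputs for phosphorylated receptor, since a fall points to an upstream block. If receptor activation is intact, a structurally unrelated antagonist is the first thing to try.

The binding pattern holds in serum-starved mouse embryo fibroblasts overexpressing KSR1 about ninefold, at the dose and timing above. Check before relying on it at endogenous expression or in other cells. At normal scaffold levels, expect no clear reduction in ERK activation. That is not a like-for-like comparison, because the lines also differ in EGF responsiveness, and a weaker response makes inhibition harder to detect. Expecting less complex remains right for inhibitors that disrupt resting binding.

By default, keep calcium in the buffer, run all four conditions, and judge each stimulated sample against its own resting control.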